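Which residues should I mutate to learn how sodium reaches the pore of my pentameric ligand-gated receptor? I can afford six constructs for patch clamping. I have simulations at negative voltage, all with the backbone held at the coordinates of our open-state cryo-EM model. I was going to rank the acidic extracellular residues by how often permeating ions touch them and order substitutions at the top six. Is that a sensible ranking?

Relax the receptor before ranking anything. An open-state model can still have squeezed lateral entryways, so holding it rigid may suppress inward flow severalfold and hide the main route's residues. Give it about a microsecond with the field off, the backbone free and the agonist lightly restrained. Take at least two still-open, hydrated conformations after the entryways stop changing, restrain to those, and redo the voltage runs. Rank contacts separately for lateral and apical entry. Evidence across receptors is sparse, so let your mutants test the predicted route.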